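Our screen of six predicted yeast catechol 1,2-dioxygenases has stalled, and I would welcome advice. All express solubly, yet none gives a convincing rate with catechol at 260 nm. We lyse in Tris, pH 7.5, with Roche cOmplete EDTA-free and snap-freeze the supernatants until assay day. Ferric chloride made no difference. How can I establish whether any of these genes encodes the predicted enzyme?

Your protease inhibitor is the first suspect, because it can almost completely silence this kind of yeast enzyme. Snap-freezing can do the same independently, so remove both before judging the genes.

1. Divide a fresh pellet of each clone. Lyse one half in cold, plain Tris at pH 7.5 and the other with cocktail, leaving out EDTA.
2. Assay at once at 260 nm, using 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Include a proven enzyme and correct for the empty-vector rate.
3. Spike some plain lysate with your usual cocktail dose, allow the usual contact time, and compare it with an unspiked portion.

Call a gene functional, with interference confirmed, when its plain lysate works and spiking suppresses it. Do this for all six, since the warning comes from a single enzyme and may not apply to every relative. Cleaning up thawed samples cannot replace new lysates. For clones that remain negative, look into iron loading, tag placement and different substrates.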